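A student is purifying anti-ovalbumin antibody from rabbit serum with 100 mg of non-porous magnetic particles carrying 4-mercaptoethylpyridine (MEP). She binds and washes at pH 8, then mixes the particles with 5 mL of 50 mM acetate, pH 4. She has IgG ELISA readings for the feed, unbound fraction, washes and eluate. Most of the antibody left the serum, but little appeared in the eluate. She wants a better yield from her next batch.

**1. Most people would first lower the pH. Why might that disappoint?**

Acid releases protein from MEP through charge repulsion, but at her 20 mg/mL of particles, dilute acetate may free less than a fifth of the antibody, even at pH 3.5. Acetate strength and particle concentration can matter more. Stronger acetate buffers better, and its salt may also weaken binding, although their separate contributions are unknown.

**2. What procedure should she follow?**

The key change is to use 0.5 M acetate, which should release roughly three quarters in one step, at some cost in purity.

- Bind and wash in 50 mM Tris-HCl, pH 8, without added salt. Skip water rinses, which may strip antibody.
- Prepare about 0.08 M sodium acetate plus 0.42 M acetic acid, and adjust to pH 4.
- Resuspend the particles completely in 5 mL, mix for ten minutes, and collect the liquid on a magnet.
- Compare 0.05–1 M acetate on aliquots at the same particle concentration and loading, and keep the weakest that gives enough antibody. At 1 M, elution may add no purification, and eluates may precipitate after freezing and thawing.
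- Before reducing the volume, estimate the released fraction as f = 1/(1 + Kc), where c is particle concentration in mg/mL. Start with K near 0.017 mL/mg for 0.5 M acetate, then fit it for each buffer. At 60 mg/mL, expect only about half.
- Elute again if dilution is acceptable, bringing the total to around nine tenths.

**3. How can she tell whether it worked?**

She should calculate release from the ELISA as eluted antibody divided by (feed minus unbound minus wash antibody), and check albumin by SDS-PAGE. Total protein increasingly exaggerates recovery as acetate strengthens. These expectations rest on one adsorbent with rabbit serum, and results elsewhere are mixed, so her own aliquots should decide.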